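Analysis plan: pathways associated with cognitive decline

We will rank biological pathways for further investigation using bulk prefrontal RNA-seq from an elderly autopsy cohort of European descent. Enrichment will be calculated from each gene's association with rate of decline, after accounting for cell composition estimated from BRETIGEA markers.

The tissue is aged cortex, where BRETIGEA's oligodendrocyte progenitor markers barely correlate (about 0.1) and give unstable scores. Models feeding the enrichment will therefore default to the other five types, a precaution of unmeasured benefit.

For each type, we will compute the median pairwise Pearson correlation of its top 100 markers, and correlate estimates from 100 random selections of 25 of its top 250. Progenitors will enter only if their markers reach approximately 0.4, well beyond expression-matched random genes, with stability matching the other types.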